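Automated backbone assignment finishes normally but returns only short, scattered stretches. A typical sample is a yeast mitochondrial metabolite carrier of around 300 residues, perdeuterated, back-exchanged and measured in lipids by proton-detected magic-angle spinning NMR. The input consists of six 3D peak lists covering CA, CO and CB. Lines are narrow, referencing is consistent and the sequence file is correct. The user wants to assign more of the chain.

The usual approach matches carbon shifts across these six spectra, assuming each amide peak collects the carbons for just one site. Near 30 kDa, that assumption often fails, and coverage can stall around a quarter despite good resolution.

**Check the signals.** Look for roughly the expected number of peaks in (H)CANH. Sites lost through motion or incomplete back-exchange will not reappear with more dimensions.

**Add one complete pair.** This is the main fix, and it belongs in the initial schedule for future samples this large. After short sensitivity tests, record 4D (H)COCANH and (H)(CO)CACONH if feasible, so each link uses two carbons known to share a residue. Alternatively, record 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH to read the preceding and following nitrogens. Define the pair in FLYA and rerun with all eight lists. Coverage may rise about twofold.

**Know when to stop.** Further spectra are likely to yield small gains, although experience across proteins is scarce. Omit lists in turn to see whether coverage has leveled off. Then continue manually, checking even confident stretches against the spectra.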